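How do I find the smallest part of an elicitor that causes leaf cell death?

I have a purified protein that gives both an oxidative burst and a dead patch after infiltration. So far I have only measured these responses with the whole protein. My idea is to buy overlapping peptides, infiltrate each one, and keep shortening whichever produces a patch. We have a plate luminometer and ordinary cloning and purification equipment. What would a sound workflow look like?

Use synthetic peptides for the burst and carrier fusions for cell death. A segment can trigger reactive oxygen species (ROS) and leave the leaf healthy as a free peptide, yet kill as a fusion. Your plan could discard the correct sequence, overestimate its length, or suggest two epitopes where there is one.

Begin with overlapping 30-mers in a luminol leaf-disc assay at 1 µM, repeating negatives at 10 µM. Shorten the region common to the positives and compare their half-maximal concentrations (EC50).

Then make the essential switch. Clone that core, a version extended by four native residues at both ends, and a truncation ladder behind an N-terminal His tag and maltose-binding protein (MBP). Express them in E. coli, purify them by nickel affinity, and infiltrate them uncleaved.

Choose the dose by diluting the whole protein across roughly 1 nM to 1.5 µM. Fusions should be equimolar and comfortably above its EC50, so 1 µM is reasonable if that value is around 20 nM. Every leaf needs the full-length fusion and MBP prepared the same way. Also run the identical core with and without its carrier. Read the leaves from day two to day five, in three independent experiments.

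Be strict about negatives. A healthy patch from a free peptide is insufficient. To call a segment inactive at your dose, you need its fusion to match MBP repeatedly while a longer fusion kills. Check its mass too, because gels hardly show a missing insert.

Finally, substitute alanines through the core, reading death from fusions and ROS from peptides. Overlapping requirements support a single epitope. Check that disabling substitutions abolish both responses in the complete protein, and state readout, format and dose for each minimum.

This advice rests on one protein family. If your free core kills reliably, you can continue mapping with peptides.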